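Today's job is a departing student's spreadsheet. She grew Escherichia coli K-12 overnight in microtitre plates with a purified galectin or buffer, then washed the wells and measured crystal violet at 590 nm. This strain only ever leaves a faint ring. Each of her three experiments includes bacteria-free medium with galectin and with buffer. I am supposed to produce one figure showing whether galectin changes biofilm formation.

I mustn't assume that galectin adds the same background everywhere. Protein can stain more in sterile medium than in a culture, so subtracting the galectin-only wells could make an inactive protein look inhibitory. After plotting all four groups raw, I'll take the bacteria-free buffer reading off both cultures and test treated minus control across her experiments. Galectin-only minus buffer-only gets its own panel, labelled as interference. If the cultures stain alike, and clearly above the blank, my caption will say that there was no detectable change, however purple the galectin-only wells are.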